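In thin paraffin sections of young adult mouse brain, S100B staining can miss a third or more of GFAP-positive cells in the lateral corpus callosum, while labeling nearly all of them at the midline. The gap occurs in untreated mice and during cuprizone demyelination, and persists into remyelination. An S100B count omits these cells, however cleanly it segments. S100B also labels oligodendrocytes in both healthy and demyelinated tissue, but excluding those cannot recover unlabeled astrocytes.

The missed cells may be a distinct astrocyte subpopulation. Alternatively, their S100B may be too faint to detect, or GFAP processes lying against other cells' nuclei may be scored as astrocytes.

Any marker whose coverage varies between regions or groups can bias a comparison, so put local coverage ahead of ease of segmentation.

1. Fix the sampling positions, and count midline and lateral fields separately.
2. In the lateral corpus callosum, stain for GFAP (1:200) to detect the cells that S100B misses. GFAP's own coverage there isn't established, so report the count as GFAP-positive cells.
3. To cover healthy cortex as well, where protoplasmic astrocytes lack detectable GFAP, use S100B or ALDH1L1 (clone N103/39, 1:1000). ALDH1L1 overlaps extensively with GFAP, but it is weak in healthy gray matter, falls from its peak after cuprizone withdrawal and transiently labels a few OLIG2-positive cells. Do not assume that it recovers the missed lateral cells.
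4. Wherever you use S100B, check for labeled oligodendrocytes. The first remedy to try is a co-stain with a broad oligodendroglial marker or a second astrocyte marker.

The gap is known for antibody ab52642 at 1:500 on 7 µm sections from male C57BL/6 mice. Another antibody or tissue preparation might change it, so never apply its size as a correction factor. In similar white matter work, include GFAP by default, and check coverage before resting a conclusion on S100B alone.

To check, co-stain sections from about three mice per group for S100B, GFAP and DAPI, ideally adding SOX9 or ALDH1L1. In blinded z-stacks taken with identical settings, count confirmed astrocyte cell bodies lacking S100B, using the midline as a positive control. If the gap appears only in two-dimensional scoring, correct the scoring and keep the marker.

With this protocol, S100B detects nearly all GFAP-positive cells at the untreated or demyelinating midline and in cuprizone-treated cortex, and it outperforms GFAP in healthy cortex. Use it there with oligodendroglia excluded. It is also right when S100B-expressing cells are themselves the question. Elsewhere, keep S100B if it misses few astrocytes in every group. If it misses many, or the share differs between groups, switch to a marker or combination with better local coverage.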